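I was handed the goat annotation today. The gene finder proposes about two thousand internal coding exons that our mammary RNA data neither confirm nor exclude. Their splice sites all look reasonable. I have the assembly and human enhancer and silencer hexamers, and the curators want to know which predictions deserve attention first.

Above all, I need to compare each prediction with its neighboring introns. True exons tend to stand out locally, especially by lacking silencers, and exon-only counts miss that. I'll pool 100 bases from either side, beyond the 20 upstream and 6 downstream splice-signal bases, and trim three off both exon ends. For each motif list, I'll subtract the flanks' covered fraction from the exon's and divide by whichever is greater, recording zero if both are empty. I want enhancers positive and silencers negative. The support is human, so I'll check known goat exons and pseudo-exons first.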